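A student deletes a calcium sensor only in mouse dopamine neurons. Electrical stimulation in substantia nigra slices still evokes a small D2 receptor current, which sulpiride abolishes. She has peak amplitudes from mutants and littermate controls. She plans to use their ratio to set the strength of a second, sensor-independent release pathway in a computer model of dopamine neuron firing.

**1. Why would that ratio make the modeled pathway too strong?**

The electrode also recruits norepinephrine axons, which activate the same D2 receptors and escape the deletion. Their input is minor in controls but can supply half the mutant current.

**2. What should she record instead?**

In both genotypes, she should measure peaks after suppressing those axons with the α2 agonist UK14,304 (1 µM, eight minutes), then confirm recovery in 1 µM idazoxan to exclude rundown.

**3. Which ratio should inform the model?**

She should divide the mean drug-resistant mutant amplitude by the mean drug-resistant control amplitude.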